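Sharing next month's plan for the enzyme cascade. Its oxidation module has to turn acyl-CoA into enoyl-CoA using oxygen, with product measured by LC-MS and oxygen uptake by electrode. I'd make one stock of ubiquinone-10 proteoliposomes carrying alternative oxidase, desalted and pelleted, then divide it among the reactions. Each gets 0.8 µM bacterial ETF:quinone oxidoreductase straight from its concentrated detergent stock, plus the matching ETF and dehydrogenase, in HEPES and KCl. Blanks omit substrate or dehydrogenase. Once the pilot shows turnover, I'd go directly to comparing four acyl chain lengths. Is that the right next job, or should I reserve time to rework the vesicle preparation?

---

The first concern is what the oxidoreductase and its accompanying detergent will do to the vesicles. ETF:quinone oxidoreductase binds at one face of the membrane, so it can reasonably be expected to attach to preformed liposomes and reach ubiquinone-10 as the detergent is diluted. Carryover from a concentrated stock should be small. Some leakiness would also be tolerable, because alternative oxidase needs no proton gradient and the assay depends on no trapped contents.

Orientation is similarly forgiving. Enzyme added from outside faces the ETF, while quinone moves within the bilayer and oxygen crosses it freely. Desalting and pelleting should retain the very hydrophobic quinone, and dividing one stock keeps its loading consistent across the comparison.

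The substrates can act on the membrane too, since long-chain acyl-CoAs are amphiphiles. At ordinary assay concentrations with lipid in excess, however, modest permeabilization is more likely than dissolution, and that would not break this electron pathway.

Finally, reduced dehydrogenase and ETF can pass some electrons directly to oxygen. That would give both enoyl-CoA and oxygen uptake, and both would disappear in the planned blanks just as true pathway activity would. This leak is usually slow compared with coupled turnover, but sensitive LC-MS could detect its accumulated product. One pilot reaction without the oxidoreductase would show how much of the rate actually runs through the vesicles.

The preparation will probably work as described, and nothing given justifies reserving time to rework it. Once the pilot rate clearly exceeds that background, comparing the four chain lengths is the right next job.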